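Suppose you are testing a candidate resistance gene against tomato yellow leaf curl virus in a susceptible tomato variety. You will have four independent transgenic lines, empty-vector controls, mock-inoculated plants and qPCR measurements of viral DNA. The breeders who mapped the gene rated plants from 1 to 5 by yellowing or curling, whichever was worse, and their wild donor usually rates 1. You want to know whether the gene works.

**1. What is the usual test, and where can it fail?**

The usual test reuses the breeders' scale and expects donor-like health. But a green plant with established curling still rates 3, so a useful gene could be discarded. A resistance transgene can reduce yellowing and viral DNA while barely changing curling. This is known in Arabidopsis, and is a reason to check in tomato.

**2. How do you check?**

In the first infection, give each plant one score for yellowing and another for curling, from 1 (absent) to 5 (severe almost throughout). Use about ten plants per line, and compare each symptom with infected controls by Mann–Whitney test. If the symptoms move together, keep the breeders' scale. If they diverge, continue with two scores. Curling in mocks points to the transgene itself.

**3. What would greener but curled plants mean?**

Divide the control viral load by each line's load. Unchanged load suggests tolerance. If independent lines have both less virus and less yellowing, conclude that the gene gives partial resistance, even though they look worse than the donor.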